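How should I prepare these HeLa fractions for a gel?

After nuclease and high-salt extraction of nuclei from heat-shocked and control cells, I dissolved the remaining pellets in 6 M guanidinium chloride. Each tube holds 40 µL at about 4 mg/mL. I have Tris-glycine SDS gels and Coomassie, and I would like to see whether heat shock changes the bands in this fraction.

Most people would start with ethanol precipitation, because guanidinium makes SDS insoluble. That takes time, risks losing material, and can be kept as a fallback. Add 40 µL of water to every tube, giving 3 M throughout, then boil with 20 µL of 5× Laemmli buffer. Load and run at 80 V. The wells will collect precipitate, but enough protein should enter to give bands. Once that deposit is visible and the dye is in the stacker, switch off, rinse the wells, and change the running buffer before continuing. Validation is limited, so include a familiar protein mixture with and without guanidinium, several lanes apart.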